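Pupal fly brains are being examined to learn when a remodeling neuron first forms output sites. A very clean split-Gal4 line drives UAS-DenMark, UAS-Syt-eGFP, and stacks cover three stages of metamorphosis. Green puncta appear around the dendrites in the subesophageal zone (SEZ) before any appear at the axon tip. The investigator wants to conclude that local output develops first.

The early puncta lie in the SEZ, where this reporter can stain aberrantly with unrelated drivers.

**Does the clean driver protect the conclusion?** No. Expression independent of Gal4 would recur with any driver, in brain after brain.

**What would test it?** Process stage-matched pupae carrying the reporter without Gal4 identically. Keep only puncta clearly above those controls that follow membrane-labeled branches in single sections.

**What can be claimed now?** Early local output remains unproven. The artifact is only qualitatively documented, however, and blank controls would remove this concern.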